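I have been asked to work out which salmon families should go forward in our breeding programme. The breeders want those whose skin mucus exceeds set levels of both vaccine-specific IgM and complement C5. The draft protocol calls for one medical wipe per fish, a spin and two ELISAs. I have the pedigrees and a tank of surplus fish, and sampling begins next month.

Those cutoffs need accurate concentrations. Wipes tend to release IgM but trap C5, so even perfectly uniform sampling could make me reject good families. Switching everything to gauze would probably sacrifice IgM instead, and cotton would cost me both. I can't count on our brands behaving that way, though. First I'll split scrapings from surplus fish, spinning portions with each material and with none. Dividing each concentration by its absorbent-free match gives me recovery. Each protein gets whichever material recovers it reliably well, especially near its cutoff, before I judge any family.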